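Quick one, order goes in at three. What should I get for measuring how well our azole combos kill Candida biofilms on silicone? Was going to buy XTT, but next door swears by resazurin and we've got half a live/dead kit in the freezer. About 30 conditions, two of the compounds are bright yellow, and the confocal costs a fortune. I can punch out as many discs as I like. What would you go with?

Buy resazurin to rank the 30 conditions, and make sure you have enough agar for colony counts, which are what will show killing. Resazurin is cheap, needs no menadione, and its fluorescence is much less affected by yellow compounds than XTT's orange product. Both measure metabolism, so azole-arrested cells can look dead with either.

- Use at least three discs per condition and repeat on separate days. Rinse gently in PBS and move them to a fresh plate, which removes compound and leaves behind biofilm growing on the plastic.

- Start with about 20 µg/mL resazurin at 37°C in the dark, checking from 30 minutes to two hours. Read before the untreated controls plateau, because the pink product can be reduced further and lose its signal. Transfer 100 µL to a black plate and read at about 560 nm excitation and 590 nm emission.

- Include vehicle, each drug alone, killed biofilm and sterile discs exposed to the compounds. Silicone can absorb compounds and release them later, so those blanks matter, especially for the yellow pair.

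- For the best five or so combinations and their single agents, vortex and bath sonicate parallel discs in PBS for about five minutes, then dilute and plate. Count some discs before treatment too, since only a fall below that baseline demonstrates a net loss. Plate the washed cells from the treatment liquid as well to distinguish detachment from death.

If your reader cannot do fluorescence, buy XTT plus menadione instead and read at 490 nm with the same washes and blanks. Leave the live/dead kit in the freezer until you want one confocal session on the winner.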